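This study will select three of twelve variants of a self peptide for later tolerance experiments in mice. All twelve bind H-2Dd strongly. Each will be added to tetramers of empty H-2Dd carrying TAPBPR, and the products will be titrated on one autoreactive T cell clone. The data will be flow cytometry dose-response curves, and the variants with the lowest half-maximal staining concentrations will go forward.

Curves will enter the ranking only for reagents loaded overnight at 4 °C at ten peptide molecules per MHC monomer. Each washed reagent must also lack the 45–50 kDa TAPBPR band seen in a peptide-free gel control. Failures will be loaded longer and retested. One-hour preparations are ineligible because even strong binders displace TAPBPR slowly from H-2Dd, and washing cannot strip bound chaperone. Its presence can more than double the half-maximal concentration. That penalty may differ between peptides, so incomplete loading could masquerade as poor recognition and eliminate a good candidate.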